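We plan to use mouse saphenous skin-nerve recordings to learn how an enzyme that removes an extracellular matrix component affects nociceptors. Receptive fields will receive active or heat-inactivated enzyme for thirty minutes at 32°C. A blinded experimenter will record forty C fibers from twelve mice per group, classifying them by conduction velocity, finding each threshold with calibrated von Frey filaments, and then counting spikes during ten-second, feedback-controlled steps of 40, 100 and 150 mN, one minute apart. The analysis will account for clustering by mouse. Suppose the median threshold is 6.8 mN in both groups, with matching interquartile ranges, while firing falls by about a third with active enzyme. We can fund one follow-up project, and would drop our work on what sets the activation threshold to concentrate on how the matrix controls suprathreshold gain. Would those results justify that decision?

The fall in firing looks credible. Blinding limits biased handling, heat-inactivated enzyme controls for the incubation, and your analysis avoids treating fibers from one mouse as independent. Repeated steps can fatigue C fibers, but both groups receive the same sequence. Dropping the threshold work, however, depends on what the matching thresholds mean.

Von Frey filaments come in coarse increments, so identical medians can conceal a modest shift. Matching interquartile ranges make a large shift in threshold force less likely. The harder problem is that both of your measurements are expressed in force applied to the skin, whereas the ending responds to the local deformation that force produces. Your enzyme digests some of the material that converts one into the other.

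Suppose digestion weakens the coupling between matrix and nerve ending, so that more deformation is needed to start a spike. If it also softens the skin, each filament will produce more deformation, and the threshold could stay at 6.8 mN even though the ending has become less sensitive. At 40 to 150 mN, the tissue is more compressed, and taut collagen and the underlying support bear more of the load. Softening may help much less there, leaving the weaker coupling exposed as a loss of spikes. You would see an unchanged threshold and a third less firing, and abandon threshold research on a component that actually helps set it.

I cannot tell whether that is happening. It requires the two changes to be roughly similar in size near threshold, although widely spaced filaments make a rough match sufficient. A selective effect on gain remains plausible, but these recordings would not distinguish the two explanations, and more fibers would not help.

I would therefore not drop the threshold work on these results. Before assigning the money, add slow ramps with your feedback-controlled probe, recording displacement as well as force at the first spike. If skin stiffness and threshold indentation both match within tight limits, concentrating on gain becomes a reasonable bet.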